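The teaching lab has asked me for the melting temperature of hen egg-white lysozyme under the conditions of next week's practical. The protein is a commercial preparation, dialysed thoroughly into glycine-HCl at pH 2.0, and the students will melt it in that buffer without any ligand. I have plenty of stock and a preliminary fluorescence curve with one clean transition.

I'll melt the stock directly in triplicate, using the students' buffer, concentration and ramp rate. Stray metal can inflate a protein's Tm when surface histidines, carboxylates or terminal amines are available to bind it, so near neutral pH I would compare Chelex-treated and untreated samples. At pH 2.0, though, those groups are largely protonated and won't hold trace metal appreciably. Resin treatment would add nothing useful here. I'll give the class the mean Tm and its scatter, with the buffer and pH stated alongside.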